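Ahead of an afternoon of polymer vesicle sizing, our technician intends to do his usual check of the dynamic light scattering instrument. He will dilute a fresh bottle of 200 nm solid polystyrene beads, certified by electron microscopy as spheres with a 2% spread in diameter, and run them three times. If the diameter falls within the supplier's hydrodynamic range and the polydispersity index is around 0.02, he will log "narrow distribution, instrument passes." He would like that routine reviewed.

Diffusing particles make scattered light fluctuate, and the instrument calculates a diameter from how quickly the correlation in that light decays. The polydispersity index describes how far the decay departs from a single exponential. Nearly identical spheres diffuse at nearly identical rates, so they give a very small index.

Trouble arises when someone argues backward from a small index to the uniformity of an uncharacterized block copolymer dispersion. In water, spheres and vesicles together can give the same value below 0.1 as uniform vesicles.

The technician's sample, however, is a certified standard with one shape and a 2% spread measured by microscopy. There is no mixture of shapes or broad population for the index to conceal. He is asking whether the instrument returns the expected answer for a known material, and a correct diameter with an index near 0.02 shows that it does.

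The routine is sound as written. On those readings, he should log "narrow distribution, instrument passes" and begin the afternoon's work.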